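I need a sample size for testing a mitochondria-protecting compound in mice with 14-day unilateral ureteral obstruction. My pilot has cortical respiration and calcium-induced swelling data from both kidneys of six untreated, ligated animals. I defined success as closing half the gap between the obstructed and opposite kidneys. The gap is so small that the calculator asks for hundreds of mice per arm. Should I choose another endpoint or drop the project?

Hold off on both, because your gap may greatly understate what a drug could restore. The opposite kidney filters more and shares the injured animal's circulation, and its mitochondria can be substantially impaired by day 14. Your gap equals the obstructed kidney's deficit minus the opposite kidney's deficit. Since sample size scales with the inverse square of the effect, seeing a third of the true deficit demands about nine times as many mice.

1. Run a new pilot with concurrent, time-matched sham operations. Process sham, obstructed and opposite kidneys together at equal protein concentration. Reanalyzing your old pilot cannot supply this baseline.
2. Test respiration on both pyruvate plus malate and succinate plus rotenone, because a defect may appear with only one.
3. Record raw absorbance at 520 nm alongside (initial − final)/initial after calcium. Already swollen mitochondria may respond weakly and appear protected. Use EGTA and cyclosporin A to check for permeability transition, as purity also changes scattering. Compare recovery too, although matching recovery does not show health.
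4. For each endpoint, calculate confidence intervals for both kidneys against sham and for the paired difference between them. Accept the opposite kidney as normal only if its interval against sham rules out a meaningful change.
5. Set your target, Δ, to half the difference between the sham and obstructed means. For 80% power at a two-sided 5% level, you need roughly 16 × SD²/Δ² mice per arm, where SD is the between-animal standard deviation of obstructed kidneys. Try a smaller plausible Δ as well.
6. In the main experiment, compare obstructed kidneys between drug and vehicle arms, and retain shams. A systemic drug could help both kidneys without narrowing their gap.

The evidence for contralateral impairment covers few conditions, so base the decision on your new pilot. If the deficit against sham is convincingly small, then reconsider the endpoint.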